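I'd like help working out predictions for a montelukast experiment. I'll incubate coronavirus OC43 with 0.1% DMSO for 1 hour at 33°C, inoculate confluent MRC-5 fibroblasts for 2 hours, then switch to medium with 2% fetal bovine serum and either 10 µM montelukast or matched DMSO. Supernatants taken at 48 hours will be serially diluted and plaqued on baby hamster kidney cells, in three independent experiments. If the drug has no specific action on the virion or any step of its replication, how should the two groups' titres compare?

I'll trace the infectious virus from inoculum to plaque. Both groups receive the same DMSO incubation and adsorption, so any thermal decay or loss to plastic is shared. Leftover inoculum is also equal, and should be small beside 48 hours of production.

The paths separate when montelukast arrives, so I wonder whether it could lower output just by making the cells sick. It is lipophilic, and 2% serum offers less protective binding than full medium. Still, that serum supplies roughly 5 to 10 µM albumin, which binds montelukast strongly and should hold the free concentration well below the nominal dose. Overt toxicity is generally more of a concern at tens of micromolar, and confluent MRC-5 cells are barely dividing, so slowed growth would hardly change the number producing virus. A severalfold drop would require most of their productive capacity to disappear, which seems unlikely here. A parallel uninfected viability plate in the same medium would check that.

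Next, I collect released virus and leave the cell-associated fraction behind, in proportions that should match if release is unaffected. Some drug travels with the supernatant, but a thousandfold dilution leaves only 10 nM, too little to plausibly disturb the hamster cells or their plaques.

With no specific antiviral action, I expect about the same titre in both groups, within ordinary plaque-assay scatter of roughly twofold. A reproducible tenfold fall with healthy monolayers would argue against that assumption.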